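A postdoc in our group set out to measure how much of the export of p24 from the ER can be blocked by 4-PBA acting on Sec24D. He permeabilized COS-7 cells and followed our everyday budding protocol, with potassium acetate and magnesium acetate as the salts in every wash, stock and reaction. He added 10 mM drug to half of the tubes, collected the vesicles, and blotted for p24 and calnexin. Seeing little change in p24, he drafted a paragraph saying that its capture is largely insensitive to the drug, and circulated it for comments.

The conclusion should wait for a repeat without acetate. The drug's carboxylate binds weakly to arginines in the Sec24 B site, where acetate also binds. At a tenfold or greater excess, acetate could depress cargo capture in the controls and hide part of the inhibition. The change of salt matters most in the steps below.

1. Prepare 20 mM HEPES at pH 7.2 with 110 mM KCl and 2 mM MgCl2 for the reactions.
2. Permeabilize in the old buffer if convenient, then wash and resuspend the cells in the new one. Transfer the coat proteins into chloride, and equalize sodium across drug doses with NaCl.
3. For each 100 µL, mix cells containing 25 µg protein, 0.2 mM GTP, 1 mM ATP, an ATP-regenerating system, 2 µg Sar1, 2 µg Sec23/24D and 4 µg Sec13/31. Titrate 4-PBA around 10 mM.
4. Set up parallel tubes with Sec24D L750W, which defines complete blockade, and without coat proteins.
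5. Stop after 10 minutes at 37°C to limit contamination from post-ER membranes, then collect and blot the vesicles.
6. Judge membrane integrity from ribophorin I and the coat-free tube. Calnexin is unsuitable, as are BiP, GRP94 and ERp57, because blockade raises their corrected packaging severalfold.
7. Allow for the fall in vesicle yield that blockade causes. Confirm that syntaxin 5, membrin, Erv46 and Rer1 change together, and divide the treated/control ratio for p24 by their mean ratio. Sec22b cannot serve with Sec24D.

As a rough guide, 10 mM drug should remove about half of p24 packaging, and the mutant should leave a fifth to a quarter after correction. Those expectations apply to CHO cells, so COS-7 may differ.

We do not know how much acetate affected his first attempt. He can find out by comparing acetate with chloride at the same ionic strength, each with and without 4-PBA.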